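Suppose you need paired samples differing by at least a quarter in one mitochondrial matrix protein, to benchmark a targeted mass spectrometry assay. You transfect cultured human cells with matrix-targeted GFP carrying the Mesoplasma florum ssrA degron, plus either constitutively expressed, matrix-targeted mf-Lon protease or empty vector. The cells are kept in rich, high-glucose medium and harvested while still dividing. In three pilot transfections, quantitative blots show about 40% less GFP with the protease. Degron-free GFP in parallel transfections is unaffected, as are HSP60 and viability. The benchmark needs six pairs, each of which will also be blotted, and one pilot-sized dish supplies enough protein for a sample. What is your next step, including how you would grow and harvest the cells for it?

You need a difference of 25%, and three pilots have given about 40%. The question is whether that gap is real and will survive the journey from dish to spectrometer.

The GFP begins as a transfected plasmid, so a second expression construct might simply compete with it and lower its synthesis. That should also lower degron-free GFP, which is unchanged. The same control, with steady HSP60 and viability, argues against impaired import, mitochondrial loss or general sickness.

Next, the protein must reach the matrix. Some precursor may remain outside, and some cells may receive reporter without protease. Both would leave GFP that escapes degradation, but these should mostly dilute the difference, and your pilots achieved 40% under those same conditions.

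Once inside, GFP is either degraded or diluted by growth. It is tempting to slow division or switch to a respiratory medium to deepen the depletion. However, either change could also alter synthesis, import and mitochondrial content, and you already have enough effect. An inducible protease would likewise solve a problem you do not have.

What does the degraded GFP become? Fragments invisible to the antibody could in principle still supply peptides to the mass spectrometer. But Lon generally digests processively into short peptides, which other peptidases clear, so I would not expect a substantial hidden pool.

At harvest, isolating mitochondria would introduce variable losses, while larger dishes could change transfection efficiency. Neither is needed when one pilot dish supplies a sample. Some variation between transfections will remain, but each pair gets its own blot, so you need not assume that every difference is exactly 40%.

Go ahead and make the six pairs as independent, matched transfections, using the pilot's dish size, DNA amounts and rich, high-glucose medium. Harvest at the same interval, while the cells are still dividing, and lyse them as before. Split each lysate between mass spectrometry and the planned blot, using that blot to confirm that the pair differs by at least a quarter. I am confident that this will supply suitable samples without another round of optimization.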